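To learn what nitric oxide does to a neuron, physiologists apply a chemical that releases it. This shifts the voltage of isolated snail neurons, yet can barely move the same cells in intact tissue. The tissue makes its own nitric oxide, probably enough to saturate the response. Block that production, and the chemical works again.

Cancer biologists face something similar when they ask whether exosomes, tiny packets shed by cells, encourage tumour cells to migrate. Adding them may change nothing, possibly because the cells already have their own exosomes and ample growth factors. In both settings, a flat response may mean that the control was never untreated.

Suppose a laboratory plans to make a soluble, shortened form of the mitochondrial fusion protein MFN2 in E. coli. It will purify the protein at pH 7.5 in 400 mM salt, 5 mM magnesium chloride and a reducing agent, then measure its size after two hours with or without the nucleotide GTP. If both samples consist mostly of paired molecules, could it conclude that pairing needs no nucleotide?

Here too, the material has met the test substance before the test begins, and a response already made cannot be made again. The bacteria supply nucleotide as the snail tissue supplies its messenger, and pairing corresponds to the voltage shift. The laboratory would be dismissing the very thing that drives assembly. One difference is helpful: purified protein makes no fresh supply, so there is no production to block, only cargo to remove.

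In these ordinary buffers, MFN2 is known to keep bacterial nucleotide and emerge mostly paired. To empty it, omit magnesium, use 1 M sodium chloride from cell breakage through nickel-column purification, and dialyse overnight in 800 mM. Bring in 5 mM magnesium chloride and 150 mM potassium chloride only at the final gel filtration. Confirm that the molecules are single and that a denatured sample shows no nucleotide by chromatography, and then run the GTP comparison.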